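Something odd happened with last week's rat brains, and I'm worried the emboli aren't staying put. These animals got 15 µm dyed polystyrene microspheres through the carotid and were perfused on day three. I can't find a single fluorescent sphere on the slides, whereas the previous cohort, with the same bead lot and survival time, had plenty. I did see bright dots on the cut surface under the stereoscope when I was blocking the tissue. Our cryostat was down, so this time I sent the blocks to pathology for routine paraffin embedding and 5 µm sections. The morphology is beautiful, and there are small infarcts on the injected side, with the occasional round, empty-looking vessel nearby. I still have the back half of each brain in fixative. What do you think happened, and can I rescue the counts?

The paraffin processing almost certainly dissolved your beads. Xylene dissolves polystyrene and releases the dye, both during clearing and at dewaxing. The bright dots at blocking and the infarcts on the injected side suggest the emboli stayed put, and those round, empty vessels may be where they sat.

The fluorescence in the paraffin blocks isn't recoverable, but the back halves should be fine, since aqueous fixative leaves the beads intact. Rinse them in PBS, sink them in 30% sucrose at 4 °C (usually two to three days), and cut 30 to 50 µm frozen sections. If the cryostat is still down, use a freezing sliding microtome, or skip the sucrose and cut 50 to 100 µm on a vibratome. Use an aqueous mountant, and avoid xylene, xylene substitutes, DPX and solvent-based tissue clearing.

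To confirm it first, cut a thin slice by hand from one back half and look under fluorescence. If you see beads, you can proceed. Drying a little bead stock on a glass slide and dipping it in xylene will also let you see the loss directly.

For counts, take a regular series, such as every fifth section from a random start, and count each bead only where its center lies within the section. Compare with the same posterior levels in the previous cohort, allowing for section thickness. I wouldn't double the result to estimate the whole brain, because beads don't distribute evenly from front to back. If you only need totals, you can instead digest the tissue in KOH and count beads on a filter, though that sacrifices their locations and needs a spiked recovery check.

Keep the paraffin sections for infarct measurements and immunostaining, but don't count empty vessels as beads, since perfused vessels look empty too.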